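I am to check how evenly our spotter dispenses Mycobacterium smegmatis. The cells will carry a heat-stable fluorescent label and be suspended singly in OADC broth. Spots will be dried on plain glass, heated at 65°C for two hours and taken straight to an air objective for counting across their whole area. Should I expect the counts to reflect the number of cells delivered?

I am using what lies on a surface to infer what was put there. That goes wrong when a weakly bound deposit meets liquid or traction along the way. Mycobacterial broth smears are a known case: with albumin and heat but no UV-C, many cells leave during acid-fast staining. A loss like that would make the spotter seem to underdeliver.

But what would remove them here? They are labelled before spotting, and the slide goes directly from warmer to microscope. No stain, rinse, mountant or oil ever touches it. However feeble the adhesion, nothing challenges it.

I expect the delivered cells to be there when I look. I'll dry and heat the slides as planned, count each whole spot, and report the mean and the variation between spots.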